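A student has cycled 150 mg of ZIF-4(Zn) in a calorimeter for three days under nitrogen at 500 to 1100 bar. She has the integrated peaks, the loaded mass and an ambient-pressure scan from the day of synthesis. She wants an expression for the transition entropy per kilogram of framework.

Only switching crystals contribute latent heat, so total mass m gives Q = fmTΔS(active), where f is the active fraction. Hence ΔS(active) = Q/(fmT).

Fresh powder cannot supply f. Within hours, far below collapse thresholds, nitrogen can lastingly shift this transition by tens of kelvin and deactivate much of the powder, partly as a dense polymorph.

She must therefore locate the recovered powder's ambient transition anew and quantify phases by diffraction on both sides. Using fractions of total mass, f = 1 − w(dense) − w(untransformed). Uncounted inactive material makes ΔS(active) a lower bound.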